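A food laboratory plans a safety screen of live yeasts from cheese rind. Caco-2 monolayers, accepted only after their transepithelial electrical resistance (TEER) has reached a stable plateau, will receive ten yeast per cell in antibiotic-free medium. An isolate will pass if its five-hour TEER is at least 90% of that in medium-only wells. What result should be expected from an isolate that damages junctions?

Immature monolayers are the usual worry in such screens, but the plateau requirement deals with them.

The weakness lies in a reference well containing nothing like the test material. Any signal common to that class of material is then attributed to the property being measured. In luminescence assays of tagged protein in delivery particles, for example, untagged particles also give light, possibly by weakly activating the detection enzyme. A buffer blank never reveals this.

Here, medium is the incomplete blank, and all resistance is being assigned to the epithelium. Live yeast of different species elevate TEER for approximately six hours, perhaps because the settled cells impede current themselves. Resistance can climb even as junction proteins decline. A damaging isolate may thus score above 100% and pass.

An early rise cannot certify an intact barrier, so the laboratory should retain TEER for accepting monolayers and base the screen on flux. It should add Lucifer Yellow apically at 1 mg/mL with each isolate, including a known harmless yeast, and measure basal fluorescence initially and every hour. A gain reliably above the medium control's indicates leakage. Because dye accumulates slowly, a negative result at five hours is inconclusive, and readings should continue for at least seven.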